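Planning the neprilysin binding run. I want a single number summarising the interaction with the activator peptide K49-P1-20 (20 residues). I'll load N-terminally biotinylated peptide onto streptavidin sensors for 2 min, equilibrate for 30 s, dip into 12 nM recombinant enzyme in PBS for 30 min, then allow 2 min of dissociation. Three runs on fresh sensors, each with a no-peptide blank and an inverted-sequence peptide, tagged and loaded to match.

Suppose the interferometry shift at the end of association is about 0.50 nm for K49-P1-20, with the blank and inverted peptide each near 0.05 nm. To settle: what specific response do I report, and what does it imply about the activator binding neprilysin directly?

Neprilysin is a peptidase, so the immobilised peptide is a possible substrate during the 30 min dip. Cleavage after the N-terminal biotin would release fragments and remove binding sites, tending to lower the response or make it peak and decline. It would not readily create a sustained gain of 0.50 nm. To explain the contrast, cleavage would have to destroy the inverted control selectively while sparing an equally nonspecific interaction with the activator. That is possible but unlikely, and an early rise and fall in the control trace would reveal it.

The surface and tag could also attract enzyme. However, the blank measures sticking to streptavidin and sensor drift, while the inverted peptide matches biotin, loading, composition and approximate charge. Both give only a tenth of the test signal. Drift after the short 30 s equilibration would have to be both large and peculiar to the active peptide to matter, and biotin is effectively permanently bound on this timescale.

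Plain PBS supplies neither carrier protein nor zinc. Some of the 12 nM enzyme, roughly 1 µg/mL, may adsorb to the well, and phosphate may reduce its catalytic activity. These effects apply to all sensors and could alter the amplitude, but would not generate sequence selectivity. No other protein is added that could bridge enzyme and peptide.

The specific response to report is about 0.45 nm, calculated as 0.50 minus 0.05, at 12 nM neprilysin after 30 min, averaged over the three runs. The background is subtracted once, since the inverted control already includes the blank contribution. This supports direct, sequence-dependent binding of neprilysin to immobilised K49-P1-20. The number is a binding response under these conditions and does not give an affinity or identify the binding site.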